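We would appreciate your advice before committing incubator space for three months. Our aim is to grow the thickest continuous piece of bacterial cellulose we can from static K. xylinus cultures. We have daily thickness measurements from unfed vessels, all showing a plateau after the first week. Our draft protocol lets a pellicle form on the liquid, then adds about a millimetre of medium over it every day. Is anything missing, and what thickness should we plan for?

Your pellicle will be floating freely when the feeds land on it. As its weight increases, even a millimetre a day can submerge it, and growth restarts above as a separate sheet. You could finish with dozens of loose layers. Keep your feeding rate, but give the culture an anchor from the outset.

1. Select woven stainless steel mesh with holes about 1 mm across. This choice matters because the cellulose has to enter the holes to hold. With holes near 0.2 mm it stays unattached, while 2 mm holes bind it so strongly that more is left behind.

2. Install the mesh flat and immobile, for instance on hangers from the vessel lip. Pour in inoculated medium until its meniscus lies at the mesh, so that the initial pellicle forms around the wires.

3. Wait for that pellicle, then begin daily additions from above. Multiply the inside area in square centimetres by 0.1 to get millilitres per feed. The mesh stays put as the cellulose builds upward.

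4. Continue your daily measurements. Growth should run slightly below 1 mm a day, so plan for roughly 7 to 8 cm and provide air space beyond that.

5. Inspect for fluid-filled gaps. On finding one, first verify that the base is still attached, and then decrease the feed if medium keeps standing.

6. Harvest by peeling, wash the piece and make a vertical cut. Accept laminations that are joined, and reject any that slide. Include a meshless vessel on the same feeds to see the effect of anchoring.

This approach is established only for one strain in Hestrin-Schramm medium near 28 °C, from 250 mL to 10 L. Neither aperture nor feed depth is finely optimised, and whether far smaller feeds could replace mesh is unknown. For other conditions, try higher and lower values, noting grip, separation and harvest residue. Also expect a lower dry density than your unfed films, which remain the better choice when thin, dense material is enough.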